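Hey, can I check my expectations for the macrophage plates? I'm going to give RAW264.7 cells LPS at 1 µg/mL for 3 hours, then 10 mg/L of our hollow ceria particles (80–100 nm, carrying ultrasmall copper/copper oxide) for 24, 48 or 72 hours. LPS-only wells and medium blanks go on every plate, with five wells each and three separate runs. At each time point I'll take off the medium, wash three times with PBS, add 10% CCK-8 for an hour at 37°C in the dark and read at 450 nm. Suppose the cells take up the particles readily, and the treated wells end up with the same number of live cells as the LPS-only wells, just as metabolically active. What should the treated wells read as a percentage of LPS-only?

CCK-8 works through WST-8, a water-soluble tetrazolium that stays essentially outside the cells. Cellular dehydrogenases generate NADH and NADPH, and an electron mediator passes that reducing power to the dye, making a soluble orange formazan in the medium. The blank-corrected absorbance at 450 nm therefore follows the number of live cells multiplied by their metabolic activity, as long as you're in the linear range.

The thing I'd think about with your particles is whether any left behind could add absorbance or react with the dye, since ceria and copper are redox-active and washing won't remove what the cells have swallowed. But the amount is small. Assuming 100 µL per well, 10 mg/L is only 1 µg of material in total. Even if the cells kept all of it, I'd roughly estimate a few hundredths of an absorbance unit at most, against a typical cell signal near 1. Your three washes remove free particles and dissolved copper before the reagent goes in, and the internalised particles sit mostly in endosomes and lysosomes, with little access to the dye during that hour. There's no good reason to expect them to move the reading appreciably.

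So the treated wells should read about 100% of LPS-only at 24, 48 and 72 hours. With ordinary pipetting and washing variation, run means of roughly 90–110% would be unsurprising.

Calculate it as 100 × (treated − blank)/(LPS-only − blank), using the controls from the same plate and time point. Average the five wells within each run, and treat the three runs as your independent replicates. The raw absorbances may change quite a bit over the three days as the cells grow and respond to LPS, but both groups share that change, so the percentage should stay flat.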